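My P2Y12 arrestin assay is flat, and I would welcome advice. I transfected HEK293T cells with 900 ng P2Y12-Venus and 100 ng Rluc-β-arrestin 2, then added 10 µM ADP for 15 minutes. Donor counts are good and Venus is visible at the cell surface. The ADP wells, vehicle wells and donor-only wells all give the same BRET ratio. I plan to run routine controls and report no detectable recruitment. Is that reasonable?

Yes. Excess receptor can hide an agonist response when constitutive activity has already recruited arrestin, as with P2Y1, and lowering receptor DNA then helps. That mechanism raises the baseline, however. Your vehicle wells equal your donor-only wells, so it does not explain your result.

Keep your transfection and carry on with the controls. Verify the arrestin sensor using AT1 and angiotensin II, and verify your ADP and tagged P2Y12 in a Gi assay. If both work, report no detectable recruitment with these constructs under these conditions.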